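How could a bacterium that smothers a root earn only a middling colony count? Well, we rinse roots before counting. Strains that grow in heavy clumps lose great pieces of biofilm, while dispersed strains lose less. The trait that makes a strain interesting also makes it hard to recover. Now let's try that idea on an animal.

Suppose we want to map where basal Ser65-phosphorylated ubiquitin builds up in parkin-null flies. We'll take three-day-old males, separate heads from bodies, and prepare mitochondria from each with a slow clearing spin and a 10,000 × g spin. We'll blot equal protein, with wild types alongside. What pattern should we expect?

Notice that we are sorting by physical behaviour, and the condition we're studying may change that behaviour. When it does, the worst-affected sample has the most to lose. Our clumps are the bloated, disrupted mitochondria of muscle, where most of this mark sits. Our rinse is the centrifugation, which probably leaves them in the debris or the supernatant. So expect mutant bodies to show surprisingly little elevation. We could overlook the main site of accumulation altogether.

To get the map right, skip enrichment and use total detergent lysates, just as you should for whole flies. Put heads and bodies straight into cold RIPA with protease and phosphatase inhibitors. Bead-beat, wait ten minutes on ice, and only then spin. Load 30 µg and normalise to total protein. Prepared that way, mutant bodies should give a stronger signal than heads.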